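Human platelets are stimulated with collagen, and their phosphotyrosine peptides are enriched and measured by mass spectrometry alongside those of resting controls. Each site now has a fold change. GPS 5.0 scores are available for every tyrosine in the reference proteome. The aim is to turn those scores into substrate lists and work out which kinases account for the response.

Each list consists of the sites that one model scores above a threshold. Enrichment sees only membership, so similar lists give similar answers.

Let two lists share C known phosphosites, with U belonging to just one. Their Jaccard overlap is J = C/(C + U). Tightening changes these counts to aC and bU, giving J′ = C/(C + (b/a)U). Overlap therefore grows whenever b < a, as when both models rank the same sites highest.

GPS 5.0 tyrosine models move in this direction, and the overlap joins distantly related kinases. Training on heavily annotated sites is a plausible but unproven cause.

Since a threshold does not reveal a or b, overlap must be measured for each predictor and kinase class. Here, count kinases with any J of about 0.5 or more at false-positive rates of 15%, 9% and 4%. If the count climbs, remove the sites assigned to most kinases and recalculate. A fall points to a common core. Starting from 15%, choose the least overlapping cutoff that covers enough platelet sites, and interpret inseparable kinases jointly.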